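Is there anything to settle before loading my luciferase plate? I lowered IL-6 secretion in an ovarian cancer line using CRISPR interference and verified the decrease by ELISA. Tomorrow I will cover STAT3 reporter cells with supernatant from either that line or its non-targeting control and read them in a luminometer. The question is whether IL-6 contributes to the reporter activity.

**Accepted answer:** Run a dilution series of control supernatant before comparing the lines. Try neat, 1:5, 1:20, 1:50 and 1:100, continuing until luminescence declines. Choose a strength just below the plateau and comfortably above background, then use it for both supernatants in fresh replicates. Skip dilution if neat is already submaximal.

CRISPR interference leaves some IL-6 behind. In potent supernatant, that remainder and other STAT3 activators may drive the reporter to its maximum, making IL-6 look irrelevant. Report your chosen dilution, since any effect you find applies to that dose.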